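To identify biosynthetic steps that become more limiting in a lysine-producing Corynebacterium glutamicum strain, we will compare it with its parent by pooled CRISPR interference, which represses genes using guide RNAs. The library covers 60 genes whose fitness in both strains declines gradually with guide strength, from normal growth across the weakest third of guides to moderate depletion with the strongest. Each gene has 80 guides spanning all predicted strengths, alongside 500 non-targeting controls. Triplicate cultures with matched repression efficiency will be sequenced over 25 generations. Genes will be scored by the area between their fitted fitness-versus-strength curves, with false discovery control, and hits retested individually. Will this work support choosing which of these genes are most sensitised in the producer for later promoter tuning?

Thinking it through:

Over 25 generations, cells that escape repression could overtake their repressed siblings and make a harmful guide look harmless. That is most serious when knockdown nearly stops growth, whereas your strongest guides cause only moderate depletion. For illustration, if repressed cells grow at 80% of the normal rate, an escaper gains five doublings, or 32-fold. Starting at one in ten thousand, it reaches about 0.3% of that guide's cells, too little to bend a curve fitted across 80 guides.

The producer could also drift towards making less lysine, relieving the very demand you want to study. Similar arithmetic applies, since a rare variant growing 10% faster gains only about sixfold during the run. It would remain rare, and an occasional early mutation would affect an individual guide lineage without producing a smooth, gene-wide trend in triplicate.

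Sharing a medium means that secreted lysine or other metabolites could accumulate and rescue some knockdowns. Strong rescue would flatten their curves, yet all 60 genes show graded fitness loss in both strains. Partial rescue might soften some differences, but your individual retests already show whether a hit holds away from its neighbours in the pool.

That leaves whether the area between curves measures sensitisation fairly. It could mislead if even weak guides drove fitness to the floor, or if one strain repressed more effectively. Your curves begin at normal growth and end at moderate depletion, so both the baseline and the responsive range are sampled, and repression efficiency is matched. Errors in predicted strength are shared because both strains receive the same guides, while the 500 controls anchor each strain to its own normal growth. A producer curve that falls earlier or further therefore reflects a greater cost of comparable repression.

I am fairly confident that this work will identify which of these genes are most sensitised and give you a sound shortlist for promoter tuning. Run it as designed.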